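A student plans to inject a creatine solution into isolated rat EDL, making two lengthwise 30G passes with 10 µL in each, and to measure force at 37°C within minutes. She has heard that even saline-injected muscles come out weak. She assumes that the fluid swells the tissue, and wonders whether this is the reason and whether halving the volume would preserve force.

**1. Does the fluid explain the weakness?**

No. Maximal specific force falls by about 30% after dry passes too, and 10 µL of saline per pass causes no further detectable loss. Halving the volume would leave the problem in place.

**2. What does explain it?**

The needle procedure is responsible, but which part of it is unsettled. A lengthwise track may cross and disable many obliquely running fibers, and holding or stretching the muscle may contribute. If she needs more force, she should add a group that is handled as for injection but never pierced. Weakness in that group would make gentler handling the first thing to try. Otherwise, she should try fewer or shorter passes.

**3. How should she test creatine with her present technique?**

She should keep her volume and plan on about seven-tenths of uninjected force. She should run time-matched untreated, needle-only, vehicle and creatine groups with consistent passes and handling, measure at 100–200 Hz, and read creatine's effect from its difference from injected vehicle.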